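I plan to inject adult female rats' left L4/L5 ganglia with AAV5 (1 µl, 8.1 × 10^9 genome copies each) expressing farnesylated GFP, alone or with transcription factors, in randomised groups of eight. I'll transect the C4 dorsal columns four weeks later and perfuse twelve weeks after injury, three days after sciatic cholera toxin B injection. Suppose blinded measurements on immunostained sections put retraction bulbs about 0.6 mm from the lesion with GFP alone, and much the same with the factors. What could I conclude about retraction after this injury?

What catches my eye is that every group carries AAV5 and expresses membrane-targeted GFP for sixteen weeks, so your baseline is retraction in transduced axons. Could the vector or label be causing some of that dieback?

To matter, it would have to add hundreds of micrometres. Your dose is an ordinary one for a ganglion, it goes in four weeks before injury, and the cell bodies are several centimetres from C4. Serious toxicity would tend to show as lost neurons or degeneration along the tract, whereas you're describing endings that sit close to the lesion. Cut dorsal column axons ordinarily withdraw by roughly a few hundred micrometres to a millimetre, so 0.6 mm leaves no excess to explain. The groups also share the vector and label, so any small contribution would apply to both sides of the comparison. I don't think it changes the reading.

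You could conclude that, twelve weeks after transection, these sensory axons end in retraction bulbs about 0.6 mm caudal to the lesion, consistent with normal injury-induced dieback and failure to regrow, and that the factors didn't detectably change that distance. Use each rat's mean as the unit of analysis and report the group differences with confidence intervals, which will show how large a benefit eight animals per group can exclude. The figure describes the net position at twelve weeks, including both the early withdrawal and any later movement.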